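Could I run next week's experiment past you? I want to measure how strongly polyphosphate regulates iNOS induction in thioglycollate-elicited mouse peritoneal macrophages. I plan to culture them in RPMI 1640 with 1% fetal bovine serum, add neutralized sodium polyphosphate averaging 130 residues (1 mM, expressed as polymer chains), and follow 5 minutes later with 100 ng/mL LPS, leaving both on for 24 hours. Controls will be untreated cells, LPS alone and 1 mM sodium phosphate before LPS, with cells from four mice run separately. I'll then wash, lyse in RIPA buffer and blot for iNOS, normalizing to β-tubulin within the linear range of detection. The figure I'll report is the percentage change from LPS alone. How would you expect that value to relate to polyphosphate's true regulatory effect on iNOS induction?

I'd expect a large drop in iNOS that overstates any real suppression, and could appear even if polyphosphate has no specific regulatory effect.

What makes me wonder whether the cells will survive is the concentration unit. At 130 residues per chain, 1 mM polymer is 130 mM phosphate residues, or roughly 13 g/L, with a similar molarity of sodium. RPMI contains only about 0.4 mM each of calcium and magnesium, and 1% serum adds little. Polyphosphate binds both, so that excess should remove nearly all the free ions. Macrophages need them for adhesion and normal function, and after 24 hours I'd expect substantial detachment, injury and probably death.

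Would tubulin normalization rescue it? It corrects for cells lost in the wash, but injured cells that stay attached still contain tubulin while making little new protein. Since iNOS must be synthesized from scratch, the ratio falls anyway. Your 1 mM phosphate control has 130 times less phosphorus and doesn't reproduce the chelation, and all four mice would share the artifact.

I'd first titrate from about 10 µM to 1 mM in phosphate residues, the top dose being about 8 µM chains. Match the phosphate control by residues, check LDH release and attached live cell counts at 24 hours with LPS present, and test whether supplementing calcium and magnesium removes the effect. Then report the percentage change only at doses that leave the cells healthy.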